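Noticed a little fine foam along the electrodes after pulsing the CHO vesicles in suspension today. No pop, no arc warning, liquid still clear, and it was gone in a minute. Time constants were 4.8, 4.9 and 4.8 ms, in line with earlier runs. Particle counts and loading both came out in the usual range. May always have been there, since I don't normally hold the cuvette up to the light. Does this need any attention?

No, that sounds normal. The pulse electrolyses a little water at the electrodes, leaving fine gas bubbles, and protein in the sample can hold them briefly as foam. With no arcing, clear liquid, steady time constants and your usual counts and loading, it has probably always been there.

Keep your settings and use today's samples as planned. When recovering a sample, let the foam settle and pipette from below the surface so that you get the full volume. Before pulsing, tap the cuvette to dislodge trapped air and dry the outside, as usual.

I'd only look again if you get a pop or spark, cloudy or discoloured liquid, or a clear drop in the time constant. In that case, try a fresh cuvette and check for salt carried over with the vesicles or cargo.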